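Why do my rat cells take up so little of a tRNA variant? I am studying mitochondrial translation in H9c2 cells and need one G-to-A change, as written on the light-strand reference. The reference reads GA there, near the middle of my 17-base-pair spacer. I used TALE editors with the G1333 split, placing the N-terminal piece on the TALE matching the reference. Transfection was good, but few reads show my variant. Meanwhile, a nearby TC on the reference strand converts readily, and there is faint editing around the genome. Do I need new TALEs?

Reads like these arise because the enzyme deaminates cytosines on either strand, while the alignment reports everything against one. Your G-to-A change is really a C-to-T change at a heavy-strand TC. The deaminase halves reassemble with a strand preference, probably set by how they face the helix, and yours appear to favour the light strand. New TALEs with the same layout could repeat the problem.

Keep your TALEs and exchange the halves. G1333-C goes on the light-strand TALE, opposite the target cytosine, and G1333-N goes on the heavy-strand TALE. This default comes from mouse cells, so test both layouts in your rat line. Sort, sequence after a week, and score both your variant and its neighbour.

For the faint editing elsewhere, average the C-to-T frequency over non-target cytosines on both strands and divide by the same average in untreated cells. If the result is well above one, lower expression with a hammerhead ribozyme just after the stop codon, a T2A link between the monomers, or both. That can bring it to about background, but measure your variant again because it may also decline.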